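At first glance, a fading primer band means that the cleanup digestion worked. But when a reaction containing the polymerase Dpo4 is cooled for that digestion, some primers pair up and are extended into duplexes that resist it. The copying was only assumed to be over.

I also read that worms warmed in detergent and protease give plenty of RNA, but in pieces, probably because their nucleases act before being destroyed. Each time, an enzyme gets an interval with its substrate that nobody budgeted for.

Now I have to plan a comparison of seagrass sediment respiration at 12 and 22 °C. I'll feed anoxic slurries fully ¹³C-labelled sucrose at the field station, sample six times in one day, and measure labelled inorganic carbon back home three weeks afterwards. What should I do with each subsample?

My unbudgeted interval is three weeks. Cells supply the enzymes, and uneaten sucrose stands where the primers and RNA did. Continued respiration would raise the readings, and if it lifted the late, cool samples, I'd underestimate the effect of temperature.

Dpo4 can be removed on a column. Filtering at 0.2 µm is my nearest equivalent, but would need verifying. Nor can I simply trust poison, because even about 4 mM mercuric chloride sometimes lets these microbes go on making ¹³CO₂.

So I'll split every withdrawal, starting at time zero: 3 ml into a gas-tight vial with 50 µl of saturated mercuric chloride, and 2 ml, unpoisoned, straight into the freezer. GC–MS with salinity-matched standards will give the labelled sucrose remaining. Twelve times its decline is my ceiling for excess ¹³C, and I'll drop and report vials lying above it by more than measurement error.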